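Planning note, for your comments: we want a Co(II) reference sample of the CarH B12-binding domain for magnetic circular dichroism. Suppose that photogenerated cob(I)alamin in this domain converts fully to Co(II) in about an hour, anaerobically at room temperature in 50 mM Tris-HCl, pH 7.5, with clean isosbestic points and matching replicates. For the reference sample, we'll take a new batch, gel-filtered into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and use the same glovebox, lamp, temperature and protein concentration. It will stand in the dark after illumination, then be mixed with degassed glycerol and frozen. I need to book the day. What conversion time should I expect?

Going from Co(I) to Co(II) is an oxidation, so I first need to know what takes the electron in an anaerobic sample. Clean isosbestic points suggest that one species becomes another without an accumulating intermediate, and matching replicates show that the conditions were reproducible. Neither identifies the acceptor or makes the hour a property of the protein.

The lamp, temperature and protein concentration are unchanged, so I can set those aside. The extra salt seems unlikely to matter much on its own. Freezing can acidify sodium phosphate, but glycerol suppresses that, and it happens after the wait anyway.

That leaves the solution itself. Cob(I)alamin is a strong reductant that can be oxidised by protons, residual oxygen or trace impurities. If free protons were all that mattered, the same pH should give a similar rate. But protonated Tris or dihydrogen phosphate could act as a proton donor, with different access to a protein-bound cobalt. And at micromolar cofactor concentrations, a very minor contaminant in 50 mM buffer, or something carried over from purification, could supply all the oxidant. Changing the buffer and gel-filtering a new batch could remove exactly what drove the original reaction. I can't establish which route operates, but losing it would leave Co(I) lingering. Since Co(I) is diamagnetic, a cold MCD spectrum dominated by Co(II) could look convincing despite incomplete conversion.

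I therefore wouldn't book around one hour. I am confident that the Tris timing is an unsafe guide, and I suspect, less firmly, that conversion will be slower, possibly taking many hours or stalling. Before fixing the date, I would illuminate an aliquot of the new batch in phosphate and follow the loss of the Co(I) band near 390 nm and the growth of Co(II) near 475 nm, overnight if necessary. That measured time is the one to book.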